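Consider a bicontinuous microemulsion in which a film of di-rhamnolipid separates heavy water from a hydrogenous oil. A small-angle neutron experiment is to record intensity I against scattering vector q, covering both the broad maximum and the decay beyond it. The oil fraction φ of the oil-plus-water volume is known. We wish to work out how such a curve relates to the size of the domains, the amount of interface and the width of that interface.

A hasty analysis would announce an exceptionally sharp, extensive interface on the strength of a good fit. Following the formulas from their source shows why that goes too far.

Alternating domains produce correlations of the form exp(−r/ξ)sin(2πr/d)/(2πr/d). The Fourier transform is the Teubner–Strey peak, so fit that separately for the correlation length ξ and period d, twice the domain size. In strong scatterers, correct for multiple scattering, which depresses ξ.

At high q, a single step Δρ in scattering length density gives I = Kq⁻⁴, with K = 2πΔρ²S/V. Gaussian blurring of the step multiplies this by exp(−q²t²). Fit K and the roughness t after subtracting the background. The invariant is Q = ∫q²I dq = 2π²Δρ²φ(1−φ), and eliminating Δρ gives the area per volume, S/V = πφ(1−φ)K/Q. If the model holds, q⁴exp(q²t²)I plotted against q levels off after the peak, so make that plot.

Geometry offers a second route, since area per volume scales as 1/d. With a prefactor taken from ethoxylates, S/V is roughly 14φ(1−φ)/d. Compare the two, counting only an excess beyond fit and background uncertainty as a discrepancy.

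For technical di-rhamnolipid with isopropyl myristate and alkanediols, at equal oil and water volumes and 35 °C, the Porod area runs about 10–50% high for the domain size, and t is half the usual ethoxylate value or less. Low t and somewhat high area persist even with a plateau. At pH 8 without salt, a broad shoulder replaces the Porod region entirely.

Why should t be low and S/V high? We assumed one step, and the bulky hydrated headgroups may form a third level. That would add a film-like q⁻² term, offsetting the damping and shifting both parameters in these directions. It is also possible that the films truly differ from ethoxylate films. The decision does not wait on the answer, because fit quality cannot establish either reading. Rest the structure on d and ξ, report t and S/V as apparent, and withhold both when a shoulder spans the high-q region.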